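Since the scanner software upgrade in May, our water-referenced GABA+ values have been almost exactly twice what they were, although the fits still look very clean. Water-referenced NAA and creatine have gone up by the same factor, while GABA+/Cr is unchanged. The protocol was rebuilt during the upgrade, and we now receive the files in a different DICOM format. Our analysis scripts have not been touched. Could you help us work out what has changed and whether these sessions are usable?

Your water reference has most likely halved relative to the metabolite signal, and the sessions are very probably usable. Unchanged GABA+/Cr suggests the editing is fine.

My first suspect is how your scripts read the new DICOMs: averages or ON/OFF subspectra may now be summed rather than averaged, or water may be averaged with an empty frame. Next is the rebuilt protocol, with a different number of averages that your scripts hard-code, or a gain or scaling mismatch (6 dB is twofold). A changed water TE or flip angle is less likely to give exactly two.

Compare the old and new protocol printouts, then load one session from each period and inspect the array dimensions, averages and individual water frames. If you have raw data for a recent session, process those too. Normal values from raw data implicate the export or reader. Correct the reader or the mismatched parameter and reprocess, rather than simply dividing by two.

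If the cause stays hidden, scan a phantom with the rebuilt protocol and the old settings, or use GABA+/Cr throughout. Either way, include upgrade status as a covariate and check that your groups are balanced across it. Save any raw data still on the scanner today, before they are overwritten.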